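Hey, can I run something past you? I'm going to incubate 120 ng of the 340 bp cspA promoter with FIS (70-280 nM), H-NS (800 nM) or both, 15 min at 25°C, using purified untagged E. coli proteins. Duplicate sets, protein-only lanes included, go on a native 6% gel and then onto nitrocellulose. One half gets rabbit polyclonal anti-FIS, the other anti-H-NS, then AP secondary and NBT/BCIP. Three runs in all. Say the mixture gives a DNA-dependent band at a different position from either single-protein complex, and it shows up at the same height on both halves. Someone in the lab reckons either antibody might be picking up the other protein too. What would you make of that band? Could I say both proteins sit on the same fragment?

I'd start with what blotting normally relies on: SDS makes every protein migrate and transfer predictably. Here, native charge matters. Free FIS is basic and may never enter the gel, so a blank FIS-only lane would say little about antibody specificity. Bound to 340 bp of DNA, though, either protein should travel towards the anode, and nitrocellulose retains the protein.

Could the antibodies cross-react? FIS and H-NS are unrelated and share no tag, although a polyclonal serum could recognise a contaminant in its immunogen. To explain your band, that reaction would have to be strong enough to stain the single-protein DNA complex too. Both halves already carry those complexes, so if each stains only with its own antibody, at comparable loading, I'd dismiss the objection.

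I also wonder whether two separate complexes could comigrate. You have about 0.5 pmol of DNA, or roughly 25 to 50 nM in 10 to 20 µl, so the proteins could in principle occupy different molecules. But both populations would have to shift from their usual positions to the same new one. With H-NS in large excess, joint binding is much simpler, especially if the signals stay together across the FIS titration. DNA dependence also argues against a free protein aggregate.

So yes, with those single-protein complexes staining as expected, I'd read the band as FIS and H-NS bound to the same cspA fragment. It wouldn't establish direct contact, cooperativity or stoichiometry.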